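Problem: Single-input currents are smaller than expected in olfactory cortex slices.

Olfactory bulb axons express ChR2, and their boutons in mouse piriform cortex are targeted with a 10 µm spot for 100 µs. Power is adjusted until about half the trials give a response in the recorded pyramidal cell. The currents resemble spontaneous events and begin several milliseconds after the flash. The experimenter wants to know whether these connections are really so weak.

These currents begin when light opens channels in the bouton itself. A weak photocurrent is thought to depolarize it slowly, reducing calcium entry until only about one vesicle is released. The 50% failure rule comes from electrical stimulation, where a complete spike invades a resting terminal. With light, it can select delayed, erratic events of around 40% of the unitary size, and excluding failures does not repair that.

To resolve this, do the following at every bouton.

1. Find an isolated responsive spot. Increase energy (power × duration) from below threshold, recording 80–100 trials at each level.
2. Detect events for at least 10 ms after the flash so that late ones are counted.
3. Make separate plots of failure rate, success amplitude, latency and jitter, which is the SD of latency.
4. Fit a sigmoid to mean response against energy. Divide energies by the half-recruitment value when comparing sites, since their sensitivity differs greatly.
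5. Take the unitary amplitude at the lowest energy where success amplitude and failure rate are both flat and timing is precise. This step matters most. Some failures can remain.
6. Avoid going higher, because ChR2 saturates centrally while the excited area expands. Growth just above threshold need not mean a second fiber, but another rise after the plateau is suspect.
7. Test isolation at working energy by displacing the spot in 2 µm increments. Responses should end within about one spot width.
8. Confirm block by TTX, remembering that this does not prove normal release. Compare amplitudes with miniature and electrically evoked currents too.

The mechanism is inferred, and results differ across laboratories. Other synapses, other opsins, longer pulses, potassium channel blockers or illumination far from the terminal may change the outcome, so judge from your own plots. If successes remain small on a well-timed plateau, the input probably is weak.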